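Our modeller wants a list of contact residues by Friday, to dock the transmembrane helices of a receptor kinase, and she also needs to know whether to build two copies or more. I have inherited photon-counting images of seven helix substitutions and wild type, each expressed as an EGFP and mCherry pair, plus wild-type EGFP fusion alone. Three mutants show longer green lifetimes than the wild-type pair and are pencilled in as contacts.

Those pencil marks assume that all eight donors start from the same lifetime. Yet a helix substitution can shift a distant tag's baseline by a few tenths of a nanosecond, enough to hide all its FRET. I could be handing over a contact that does not exist. A shortened baseline could equally conceal a real one. There is too little evidence to predict which substitutions do this, so I need new measurements.

1. I will set up sixteen transfections per session, covering each variant as donor alone and with its matching acceptor. A non-interacting membrane pair will be my crowding control.

2. I will inspect the baselines first, keeping compartment and settings fixed. A difference beyond replicate scatter means checking the construct and taking an emission spectrum. If that has moved, I must revisit crosstalk, detection corrections and the Förster radius.

3. Each variant gets E = 1 − τDA/τD, from its own amplitude-weighted lifetimes with and without acceptor. Negative values would make me suspect the reference.

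4. I will span donor-to-acceptor ratios of 1:1 to 1:40, measure actual expression, keep surface density low and compare with the crowding control.

5. Her copy-number question needs more than per-cell averages. I will pool membrane photons and divide each variant's normalized paired decay by its own normalized donor-only decay. Allowing for instrument response, I will fit ε(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), adding terms only when residuals demand them. Each xᵢ is a donor fraction transferring at rate kᵢ, and the plateau represents donors without detectable FRET.

6. I will plot Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ against acceptor fraction. A flat line with a growing active fraction fits dimers, while a rise suggests larger assemblies once crowding is excluded.

A mutant with less FRET might still dimerize, so I will check candidates by co-immunoprecipitation. On Friday I will tell her that the contacts are provisional and that exact stoichiometry will remain model-dependent.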